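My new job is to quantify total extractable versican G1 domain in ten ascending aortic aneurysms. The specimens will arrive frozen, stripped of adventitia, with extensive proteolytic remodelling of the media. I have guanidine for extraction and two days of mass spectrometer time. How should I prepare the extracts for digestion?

My total includes both whole molecules and detached pieces. Any collection method that relies on attachment will overlook whatever has come loose. Migration assays have this trouble: count only cells stuck beneath the membrane, and you miss those that crossed and dropped off.

My instinct would be DEAE enrichment, but that holds versican by its glycosaminoglycan chains. Versikine, the cleaved G1 fragment, has none and would leave before the high-salt peak. I would undercount most where cleavage is greatest.

Nor would the cleaner sample repay me. In aneurysmal aorta, G1 peptides give less signal in that peak than in unfractionated extract. I'll therefore dialyse into 150 mM NaCl at pH 7.5, deglycosylate and trypsinise the extracts directly, and load equal peptide amounts. I'll report the G1 peptides by themselves, outside any whole-protein sum.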